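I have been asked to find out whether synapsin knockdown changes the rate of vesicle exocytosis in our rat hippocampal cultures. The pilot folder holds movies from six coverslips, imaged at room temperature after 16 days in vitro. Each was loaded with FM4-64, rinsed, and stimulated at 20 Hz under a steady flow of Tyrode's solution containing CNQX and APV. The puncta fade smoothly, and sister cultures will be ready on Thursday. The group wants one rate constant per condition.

Fitting these movies as they stand would probably give exocytosis rates that are too low. A fusion registers only if dye escapes before the membrane is retrieved. FM4-64 comes off membranes slowly, and our flow carries away only what has already dissolved. Roughly, k(observed) = f × k(true), where f is the fraction lost per fusion. If half stays behind, I will report about half the real rate.

I therefore need new recordings on Thursday.

1. After loading, I will wash with about 1 mM Advasep-7, a β-cyclodextrin that scavenges the dye. Captisol would also do.
2. I will keep it flowing, with CNQX and APV, through the baseline and every train. This matters most, because an earlier wash cannot capture dye that fusion exposes later.
3. I will collect three minutes of baseline and discard runs fading by more than about 1.5% per minute. Applying that limit bouton by bouton would select against dim ones.
4. I will end with 100 seconds at 20 Hz, subtract what remains, and normalize to baseline.
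5. I will compute k = −(dF/dt)/F in 20-second windows, dividing each loss rate by that window's starting fluorescence. Only a steady k justifies a single exponential.

Labs disagree about clearance, so I must test ours. I will compare FM4-64 alone, FM4-64 with scavenger, and FM2-10 with scavenger. FM2-10 dissociates about thirty times faster, so if it still destains sooner, clearance needs work before I interpret anything. A brief train, measured between its flanking rests, should also match the start of a long train in fractional loss per second of stimulation.

I expect a control time constant near 30 seconds. Since the readily releasable pool empties within seconds, I will describe the result mainly as reserve vesicle recruitment. The pilot rates cannot be pooled with the new ones.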